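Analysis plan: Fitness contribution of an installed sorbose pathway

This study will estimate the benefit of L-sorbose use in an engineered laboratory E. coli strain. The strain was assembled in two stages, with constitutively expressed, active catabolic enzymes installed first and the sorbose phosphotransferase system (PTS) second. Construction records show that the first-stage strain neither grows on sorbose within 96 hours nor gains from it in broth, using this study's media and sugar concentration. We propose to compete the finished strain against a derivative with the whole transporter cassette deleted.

The transporter deletion will serve as the non-utilizing comparator. Such a comparator is misleading when other PTS transporters carry the sugar to the remaining enzymes, which shrinks the apparent benefit of the pathway. That circumstance would call for deleting the reductase gene sorE and assessing sorbose sensitivity separately. Here the first-stage strain already has working enzymes and all the host's native transporters, yet cannot use sorbose under our conditions. Removing the cassette recreates that genotype, so the design will proceed as proposed.

For each independent culture, the competitive index will be the final mutant-to-parent ratio divided by the ratio at inoculation. Competitions will run in broth with and without sorbose. The primary estimate will be the difference in mean log index between those conditions, reported with a 95% confidence interval.

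The index without sorbose is expected to be close to one, and a clear departure will prompt a check for marker costs, cassette burden or secondary mutations. Routine monoculture curves will accompany the results. A sorbose-dependent fall in the index will be read as the pathway's benefit at this concentration.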